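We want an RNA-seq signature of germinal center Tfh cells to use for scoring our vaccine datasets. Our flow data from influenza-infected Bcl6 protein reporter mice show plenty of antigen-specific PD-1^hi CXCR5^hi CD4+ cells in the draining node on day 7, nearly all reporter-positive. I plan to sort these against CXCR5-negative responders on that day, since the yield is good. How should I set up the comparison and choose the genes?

Your day 7 harvest falls just before germinal centers (GCs) normally emerge in this infection. The PD-1^hi CXCR5^hi cells are reporter-positive then, but their Bcl6 is only around the level of intermediate PD-1+ CXCR5+ cells. The highest level requires further differentiation with B cells, so your signature would describe an earlier stage.

Choose the sort date with a pilot covering days 7, 10 and 14. This check matters because not every laboratory sees the same pattern. At each date, count GC B cells and image GL7+ IgD-negative areas. Keeping the T cell gates unchanged, record reporter mean fluorescence intensity (MFI) and calculate (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). Inspect the raw MFIs too, in case the denominator shifts. Sort when GCs are established and the ratio has climbed from about 1 to well above it, probably near day 14.

Collect high, intermediate and CXCR5-negative responders from each mouse, and include mouse as a blocking factor. Keep genes enriched in the high fraction over both others. A day 7 high fraction will help you remove genes already expressed equally strongly before GCs form.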